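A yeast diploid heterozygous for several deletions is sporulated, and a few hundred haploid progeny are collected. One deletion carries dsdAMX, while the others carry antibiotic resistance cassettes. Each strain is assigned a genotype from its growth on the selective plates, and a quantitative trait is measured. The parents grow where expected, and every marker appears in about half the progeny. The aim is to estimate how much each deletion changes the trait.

A quick comparison of means could understate the dsdAMX deletion's effect, because D-serine calls can fail far more often than antibiotic calls. With balanced alleles and random, symmetric error rate e, the class means A and B become (1 − e)A + eB and (1 − e)B + eA. Subtracting gives (1 − 2e)(A − B), so 10% miscalls erase a fifth of the effect. Segregation meanwhile stays 1:1, and the parents can still score correctly. Since e is poorly established, type that locus by PCR in every segregant, count the disagreements, and compute effects from the confirmed genotypes.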